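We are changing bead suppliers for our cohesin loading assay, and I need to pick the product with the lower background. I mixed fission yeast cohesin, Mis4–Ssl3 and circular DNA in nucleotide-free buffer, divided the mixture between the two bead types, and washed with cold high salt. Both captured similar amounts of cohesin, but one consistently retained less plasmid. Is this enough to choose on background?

Yes, the ordinary comparison answers your question. Cold washes can preserve a DNA-enclosing intermediate that mimics loading, but cohesin and its loader need bound ATP or a suitable analog to form it. Your mixture contained no nucleotide, so there is no reason to add a warm salt incubation to remove that state. For each bead type, divide retained plasmid by the input assigned to those beads and average your repeats. Since cohesin capture is similar, choose the product with the lower fraction.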